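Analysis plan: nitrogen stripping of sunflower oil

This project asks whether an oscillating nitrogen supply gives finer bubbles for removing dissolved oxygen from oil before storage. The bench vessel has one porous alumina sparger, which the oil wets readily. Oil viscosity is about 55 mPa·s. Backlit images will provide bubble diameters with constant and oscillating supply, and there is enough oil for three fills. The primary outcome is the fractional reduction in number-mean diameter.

Control images will be eligible only if the sparger has had no exposure to oscillation since cleaning and drying. Exposure includes tuning, which will be done with the vessel isolated. Modes will not alternate, because a sparger in such a liquid may keep producing undersized bubbles for half an hour, or until dried, making the oscillator appear less effective.

Each fill will comprise a stabilized constant-flow block followed by an equally long stabilized oscillating block at the same mean outlet flow. Their number-mean diameters, S and O, give the outcome 1 − O/S. We will claim a reduction only if S − O clearly exceeds drift projected from the first block.

The fill is the unit of replication. Vessel and sparger will be cleaned and dried between fills, and baseline recovery confirmed.

Because evidence for this carryover is narrow and may not transfer to oil, each fill will end with 90 minutes of constant flow. Its diameters, P, will be reported as 1 − P/S against time, and will enter neither the control mean nor any drift correction.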